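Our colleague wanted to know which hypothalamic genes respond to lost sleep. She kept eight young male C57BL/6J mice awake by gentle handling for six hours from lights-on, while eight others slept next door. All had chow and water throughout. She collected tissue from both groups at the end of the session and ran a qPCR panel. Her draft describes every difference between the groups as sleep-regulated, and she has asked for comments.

That label is premature, because the hypothalamus also responds to hunger. Mice kept awake this way can lose about 5% of their weight beside a full hopper. Laboratories disagree, with intake ranging from unchanged to more than doubled, so she should check her own setup.

She should first measure intake in both groups, subtracting spillage. Each mouse needs weighing at collection time on two baseline days and after treatment, with change calculated from its own baseline mean.

If weight falls, pair-feeding is insufficient, since equal meals can leave unequal deficits. She should add undisturbed mice fasted for the same six hours, pilot the fast to match the loss, and confirm that they sleep. She could also supplement deprived mice, with diet-matched sleeping controls, and verify that weight holds. If intake rises, she should match it or withhold food from both groups, still checking weight because extra eating can accompany a deficit.

Tissue should be collected at one circadian time without refeeding. Genes separating deprived mice from both fed and fasted sleepers are her strongest candidates, although handling stress remains uncontrolled.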